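Seeing a bright reporter, you might decide that a defective viral genome inhibits nothing. But in virus-like particle assays, giving the receiving cells extra copying proteins can conceal real inhibition, probably by easing competition for those proteins.

You could equally discard a useful inhibitor of bacterial secretion. A reporter meant to dim when secretion fails stays lit under partial inhibition, apparently because it responds only to a strong block. Both tests let a weakened process pass for a healthy one.

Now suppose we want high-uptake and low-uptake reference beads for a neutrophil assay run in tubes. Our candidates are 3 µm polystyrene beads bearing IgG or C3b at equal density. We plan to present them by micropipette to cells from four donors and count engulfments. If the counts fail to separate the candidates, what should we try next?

Again the experimenter is lending a hand, and assistance can lift a poor performer to the ceiling. Sustained pipette contact may be our extra copying protein, with engulfment as our bright reporter. We could reject a perfectly useful pair.

In fact, C3b and IgG can look identical by pipette although bound C3b beads enter less efficiently in suspension. So change the assay before changing the candidates. Tag the beads with an Atto647 oligonucleotide, coat below the uptake plateau, and shake ten per cell at 37°C for 10–25 minutes. Chill, and darken the external beads in half the sample with 1 µM complementary quencher. Choose your references by the fraction of mean cell fluorescence remaining, corrected for what remains on free beads.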